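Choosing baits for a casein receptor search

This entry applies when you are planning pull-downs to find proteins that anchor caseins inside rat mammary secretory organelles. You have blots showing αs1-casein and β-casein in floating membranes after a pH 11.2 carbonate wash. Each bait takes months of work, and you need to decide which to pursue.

Such bands arise both from binding and from luminal casein that carbonate fails to remove, since either can float.

1. Incubate fresh organelles for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. This opens them and disperses casein micelles.
2. Pellet, wash and float the membranes to remove released cargo.
3. Verify that luminal protein disulfide isomerase is gone, because the buffer's support is only qualitative.
4. Pursue caseins that still float. Expect αs1-casein to qualify and β-casein to drop out.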